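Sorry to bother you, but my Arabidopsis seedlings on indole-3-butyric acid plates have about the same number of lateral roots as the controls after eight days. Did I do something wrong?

Not necessarily. My first guess is that the seedlings got too little active IBA, since wild type should respond clearly by eight days. Around 5 to 10 µM is usual for lateral roots, and 1 µM or less can do little. Recheck your dilution, make a fresh 10 mM stock in ethanol or DMSO, and add it after the autoclaved agar cools to about 55 °C. Use fresh plates, under yellow filters if available, because light degrades indole auxins.

It could also be the scoring. IBA shortens the primary root, so the same total can hide a real increase in lateral roots per centimeter. Check your existing plates first, using a dissecting microscope to catch short stubs. Shorter primary roots suggest the IBA is working.

If these are mutants, the result may be real. IBA must be converted to IAA in peroxisomes, and lines such as ibr1, ibr3 and pxa1 respond poorly.

Next time, grow seedlings vertically on hormone-free half-strength MS for four days, then transfer about 15 each to vehicle, 1, 5 and 10 µM IBA, and 0.1 to 1 µM NAA. Include Col-0 and count four days later. If only NAA works in Col-0, replace the IBA powder. If only your line ignores IBA, suspect its genotype, and if nothing responds, check the medium and growth conditions.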